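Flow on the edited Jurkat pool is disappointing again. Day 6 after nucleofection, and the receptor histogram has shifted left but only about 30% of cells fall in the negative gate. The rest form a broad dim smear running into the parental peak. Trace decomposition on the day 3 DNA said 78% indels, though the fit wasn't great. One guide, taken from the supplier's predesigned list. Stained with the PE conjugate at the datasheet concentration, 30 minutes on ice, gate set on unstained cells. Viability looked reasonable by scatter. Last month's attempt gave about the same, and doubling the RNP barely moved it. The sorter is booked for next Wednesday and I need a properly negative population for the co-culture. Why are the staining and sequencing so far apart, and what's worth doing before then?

Most likely, many cells retain an in-frame or unedited allele. With 78% indels, two thirds of them frameshifts, only about 27% of diploid cells would be null. Check the frameshift fraction by resequencing current cells against a parental trace.

Background staining could also hide negatives, so titrate the antibody, add a viability dye, and gate on a stained receptor-negative line. Restain around day 10, since a shrinking smear means leftover protein was still clearing.

If you can get them promptly, nucleofect two or three new guides together in a shared extracellular exon, allowing five to seven days before sorting. Otherwise, 30% is plenty. Sort the dimmest 10 to 15%, expand for a week, and restain before the co-culture, sorting again if positives return.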